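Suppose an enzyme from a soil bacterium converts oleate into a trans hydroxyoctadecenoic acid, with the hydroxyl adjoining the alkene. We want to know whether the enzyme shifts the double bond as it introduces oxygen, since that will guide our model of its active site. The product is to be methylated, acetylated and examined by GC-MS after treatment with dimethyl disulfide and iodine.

A spectrum shows where sulfur ends up. That identifies the original bond when two methylthio groups have added across it. Yet at least some trans monounsaturated allylic acetates hardly react in a day at room temperature, and by four days have mostly become two isomeric allylic thioethers, each with one methylthio group. The pair specifies just three consecutive carbons.

Now consider two candidates. The 8-hydroxy-9-ene retains oleate's bond position, whereas the 10-hydroxy-8-ene has a shifted bond. Both have an allylic unit covering carbons 8 to 10, so thioethers cannot decide between them. Two peaks could even make a selective enzyme seem unselective.

The missing information is which end held the oxygen. To obtain it, hydrogenate a separate portion over Adams' catalyst in ethanol for 10 hours at room temperature, then acetylate, methylate and run GC-MS. Both keto and acetoxy chains place the oxygen, while deoxygenated chains say nothing about it.

Within that unit, oxygen on carbon 8 implies the 9-ene, and oxygen on carbon 10 implies the 8-ene. We will run both portions before modelling any bond shift.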